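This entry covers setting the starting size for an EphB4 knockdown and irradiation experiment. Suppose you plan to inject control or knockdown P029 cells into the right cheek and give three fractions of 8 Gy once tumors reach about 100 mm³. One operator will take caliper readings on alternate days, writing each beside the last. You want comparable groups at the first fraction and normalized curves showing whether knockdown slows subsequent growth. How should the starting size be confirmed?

Most people would measure again and accept the value if it repeats. Agreement doesn't show that a tumor is there, however. In irradiated P029 cheeks followed by one operator who sees earlier entries, readings around 100 mm³ often correspond to almost no tumor on CT. Calipers nearly always exceed CT below about 200 mm³ and fall short above it, so they show only about 60% of a change. Surrounding muscle, a formula that omits thickness, and expectation are the probable causes. Neither repeating nor blinding is known to remove the offset.

Other laboratories may or may not see the same pattern, so test yours before enrollment.

1. Mix vehicle-injected mice among control and knockdown mice at the intended entry stage.
2. Ask someone unaware of implantation status and previous readings to measure each cheek, recording zero if no tumor is palpable.
3. Reshuffle the mice and take a second round.
4. Decode the animals and compare implanted with vehicle-injected cheeks.

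If the readings separate reproducibly, blinded calipers may serve for entry. Compare them with imaging before normalizing any curve.

If they overlap, first try imaged baselines for randomization and fold-change. Anesthetize the mice, scan up to five together by cone-beam CT, and obtain volumes by automated left-right comparison of the head. Tumors must be one-sided, the code will probably need adapting, and segmentation sometimes fails. The volumes are repeatable, but gains in group balance or effect estimates remain unconfirmed. Absolute accuracy is also unsettled, so a near-zero scan doesn't prove a mouse tumor-free.

If they overlap and no scanner is available, try randomizing on a fixed day after implantation. Drop normalization and compare later absolute volumes or time to a large size. This design's benefit is unknown, big tumors still read low, and altered shape could mimic altered volume.

Accept 100 mm³ as the entry size only once your blinded measurer can distinguish it from a cheek without tumor.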